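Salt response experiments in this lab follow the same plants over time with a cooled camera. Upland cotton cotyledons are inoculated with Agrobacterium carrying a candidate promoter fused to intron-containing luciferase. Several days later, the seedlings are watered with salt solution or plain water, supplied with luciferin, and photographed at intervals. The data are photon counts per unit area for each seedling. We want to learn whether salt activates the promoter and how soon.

1. Use EHA105 with 0.01% Tween 20 for every group. This is the decision that most affects interpretation. It is tempting to chase the brightest image, but LBA4404 and Silwet L-77 each intensify wound-responsive transcription. A promoter already switched on by inoculation may show little further response to salt.

2. Keep LBA4404 for cases where light is limiting. As a rough guide, EHA105 gives a quarter of its expression in cotton cotyledons, and GV3101 only a tenth. Support for these proportions is slim and comes from GUS, so check them under the camera.

3. Adjust the bacteria to OD600 0.8–1.0 in half-strength MS at pH 5.8, containing 3% sucrose and 165 µM acetosyringone. After a short degassing, add the Tween, which improves expression with little added stress. Inoculate uniformly to keep groups comparable. Resort to 0.03–0.05% Silwet only if images remain too dim, and recheck the additives if you change strain.

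4. Image the full-length and faintest constructs on days three, four and five in a practice run. Schedule salt treatment for when the faint one stands out best and cotyledons still look healthy.

5. Include at least three seedlings per construct and treatment. Multiple patches or images of one plant do not add independent replicates.

6. Hold luciferin dose and exposure constant, and subtract promoterless counts obtained with the same strain. Divide net salt-treated signal by net water-treated signal at each time, because transient expression drifts even without salt.

7. Run qRT-PCR on inoculated and uninoculated plants given no salt, to isolate stress from the procedure. Calculate ΔCt = Ct(GhWRKY40) − Ct(GhUBQ7), subtract the uninoculated ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt). If a key difference involves wound or defense motifs, confirm it with gentler inoculation.

8. For another species or tissue, screen all three strains for brightness and wound induction first, since cotton cotyledons are an unreliable guide elsewhere.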